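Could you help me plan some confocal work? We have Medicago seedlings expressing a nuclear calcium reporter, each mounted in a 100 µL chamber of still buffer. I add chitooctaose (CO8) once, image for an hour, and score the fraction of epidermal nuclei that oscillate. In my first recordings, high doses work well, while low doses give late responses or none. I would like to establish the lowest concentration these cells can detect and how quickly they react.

A threshold taken from those recordings would probably be too high, and the delay too long. Root chitinases can halve CO8 in roughly ten minutes, and fragments below four residues cause no oscillations. A silent nucleus may therefore have lost its stimulus.

I would give the seedlings 30 minutes in 1 mM acetazolamide to inhibit these enzymes, then apply CO8 in buffer that also contains 1 mM acetazolamide. Keep it there for the entire hour, because even washed roots go on secreting enzyme. Expect earlier oscillations and responses at lower doses.

Run every dose with solvent alone too, matching pH and DMSO, ideally 0.1%, and confirming that the drug dissolves. Include acetazolamide without CO8, which should produce no oscillations. Since it also acts on carbonic anhydrases, check whether it alters a non-chitin response, such as the flg22 oxidative burst.

Verify protection by MALDI-TOF of chamber samples taken over time. Report delays and responding fractions for both conditions, and call the protected threshold apparent, since breakdown is only slowed.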